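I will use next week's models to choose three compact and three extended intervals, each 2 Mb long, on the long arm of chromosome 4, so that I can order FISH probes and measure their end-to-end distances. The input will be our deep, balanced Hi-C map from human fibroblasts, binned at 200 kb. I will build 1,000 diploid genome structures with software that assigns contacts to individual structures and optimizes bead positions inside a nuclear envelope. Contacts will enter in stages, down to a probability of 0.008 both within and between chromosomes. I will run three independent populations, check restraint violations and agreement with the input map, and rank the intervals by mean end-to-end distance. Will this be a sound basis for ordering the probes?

At 200 kb per bead, each interval spans about ten beads, enough to represent a folded or stretched path. What matters is whether the ranking picks out real extremes, since FISH will supply the actual distances.

Chromatin in living fibroblasts keeps moving as cohesin loops grow and dissolve, and the two homologs need not match. Any interval will therefore be compact in some nuclei and open in others. Assigning contacts to individual structures accommodates that variation without forcing incompatible contacts into one fold. A thousand diploid structures give 2,000 copies of each interval. Even if distances vary by 50% of their mean, the standard error is only about 1%, and three independent populations will reveal rankings that depend on initialization.

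Next I wonder about the cutoff. A probability of 0.008 represents roughly eight to sixteen contacts across the population. Contacts within 2 Mb are generally more frequent than that and well measured in a deep map, so the information governing local compaction should be retained. Many contacts between chromosomes will fall below it, but these bear more on territory placement than on distances across ten beads.

The beads also keep rearranging as each stage adds restraints. Could late, rare contacts pull apart intervals that were already fitted? Each affects under about 1% of structures, and although there are many such contacts, the stronger local restraints remain in force. Substantial collective distortion should appear as violations or poorer agreement with the map, both of which are being checked.

Finally, much of chromosome 4's long arm associates with the lamina, which a simple envelope captures imperfectly. That could shift radial positions and absolute distances, but is unlikely to swap the most compact and most extended intervals when each is constrained by its own contacts.

I am reasonably confident that this is a sound basis for choosing the six intervals. Build the populations as described and order the probes from the resulting ranking.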